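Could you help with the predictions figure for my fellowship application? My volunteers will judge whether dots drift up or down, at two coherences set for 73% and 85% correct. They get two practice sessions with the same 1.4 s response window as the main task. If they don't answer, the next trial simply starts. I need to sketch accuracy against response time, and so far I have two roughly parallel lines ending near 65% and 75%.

Bring both lines down to about 50% at 1.4 s, descending gradually from an early peak, with the easier one dropping further. Practised volunteers tend to demand less evidence as time expires, even when missing costs nothing, so their final answers are nearly guesses. Predict very few omissions too. Your present endpoints assume that the window only cuts off slow trials.

Not every lab finds this, so pilot it. Count misses and read each person's fitted accuracy curve at 1.4 s, because the slowest bin will overstate the endpoint.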